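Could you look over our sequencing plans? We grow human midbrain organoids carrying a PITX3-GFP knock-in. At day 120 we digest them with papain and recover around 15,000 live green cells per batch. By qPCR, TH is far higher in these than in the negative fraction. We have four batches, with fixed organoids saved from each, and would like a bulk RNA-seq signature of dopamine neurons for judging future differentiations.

Find out what the green cells are before pooling them. In adult mouse midbrain, Pitx3-eGFP also labels transporter-low neurons, roughly half non-dopaminergic, and isolation can raise them from about a tenth of labelled cells to over half. Such mixtures still pass viability gates and show convincing TH enrichment. Organoids may behave differently, so measure yours.

1. Define the target. Requiring high SLC6A3 excludes some TH-positive neurons, including immature ones.
2. Count GFP, TH and SLC6A3 overlap throughout sections of your fixed organoids. Call the SLC6A3-low share of green cells t.
3. Score a sorted aliquot cell by cell for the same share, s. Relative recovery is [s/(1−s)]/[t/(1−t)], and values above one mean isolation favours those cells.
4. Add a second identity criterion. With only GFP available, index-sort and sequence single cells, then sum counts per batch from clusters co-expressing TH, SLC18A2 and SLC6A3. Keep the others separate.
5. Weight subtypes by their abundance in sections. If losses are severe, consider nuclei and repeat the comparison.

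Until then, call a GFP-only pool PITX3-expressing cells.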